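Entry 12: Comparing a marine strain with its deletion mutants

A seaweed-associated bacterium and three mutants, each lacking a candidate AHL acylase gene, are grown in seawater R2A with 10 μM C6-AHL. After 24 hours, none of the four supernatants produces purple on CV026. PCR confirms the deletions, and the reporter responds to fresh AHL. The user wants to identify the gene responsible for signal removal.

Likely cause: Seawater R2A can suppress the halo without any bacteria, making even an inactive mutant resemble its parent.

Check: Incubate AHL in sterile medium for 24 hours. A missing halo means the comparison is uninformative.

Remedy: Continue growing the strains in R2A, but pellet equal amounts of cells, wash away the medium and resuspend in phosphate-buffered saline containing 10 μM C6-AHL. Shake overnight at 30°C. Compare supernatants only if cell-free buffer with AHL, treated identically, yields clear purple. Simply buffering R2A may fail because the mechanism is unknown.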